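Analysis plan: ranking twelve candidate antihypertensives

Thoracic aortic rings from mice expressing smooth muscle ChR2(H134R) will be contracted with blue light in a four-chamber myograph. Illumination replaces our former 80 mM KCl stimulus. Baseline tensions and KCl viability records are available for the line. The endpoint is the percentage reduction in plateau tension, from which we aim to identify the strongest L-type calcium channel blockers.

Irradiance will be fixed by nifedipine sensitivity before screening. Maximizing force would understate inhibition, because brightly lit rings contract almost fully despite L-type block, apparently using calcium entering through ChR2.

We will measure 470 nm irradiance at the tissue and record seven-minute responses across 0.01 to 7 mW/mm², concentrating points below 0.2. The series will be repeated with 1 µM nifedipine, verified to nearly eliminate KCl contraction.

Each curve will be fitted to T = Tmax/[1 + (EL50/I)^s], with tension T, maximum Tmax, intensity I, half-maximal intensity EL50, and slope s. Our ceiling will be the highest intensity at which 1 − T(nifedipine)/T(control) reaches 0.95. We will work below it even if only about a third of maximal force remains. Settings above 0.1 mW/mm² will also require stable intracellular pH, since ChR2 conducts protons and can alkalinize cells.

Screening will use fresh rings and a nifedipine control, with substantial residual contraction prompting dimmer light. Candidates will be checked for light stability. Hits will undergo calcium current recording, because other targets also affect contraction.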